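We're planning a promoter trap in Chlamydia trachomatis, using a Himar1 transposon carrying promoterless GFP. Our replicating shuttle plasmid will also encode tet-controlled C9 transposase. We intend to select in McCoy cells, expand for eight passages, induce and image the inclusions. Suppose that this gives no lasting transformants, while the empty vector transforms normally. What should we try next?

Look at what the cells must live with before you add inducer. Your design treats "turned down" as "absent", and a small remainder can be ample when the response is sensitive. Colicin N offers an example. It needs a surface sugar to make E. coli leak potassium, yet deleting an enzyme that supplies the sugar's precursor barely reduces leakage, possibly because enough receptor is still made.

Your remainder would be uninduced C9, a hyperactive enzyme. Each premature jump risks destroying the donor plasmid or an essential gene, and those losses multiply over generations. You might then abandon a workable trap as untransformable. This is the probable explanation for C9 failure in Chlamydia, though it hasn't been measured directly.

Aim for the highest activity that your strain can sustain until induction. Restore glutamine at position 131, leaving E137K, and add a theophylline riboswitch to the tet control. Make both changes, because C9 lines with the riboswitch can still disappear within about four to six passages. The doubly controlled E137K enzyme survives passage and produces insertions in Chlamydia. Carry it under selection next to the empty vector for at least eight passages, then sequence induced and uninduced samples to confirm new chromosomal junctions.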